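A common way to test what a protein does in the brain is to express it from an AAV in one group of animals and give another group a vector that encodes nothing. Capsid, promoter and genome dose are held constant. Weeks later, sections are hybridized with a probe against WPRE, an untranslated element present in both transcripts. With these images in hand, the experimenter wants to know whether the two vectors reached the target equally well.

Start from what the probe mainly detects, which is RNA. At steady state, roughly:

RNA per cell = active vector genomes × transcription rate per genome × mean RNA lifetime.

The image further depends on where that RNA sits. Density can therefore stand in for genomes only when transcription, lifetime and location match.

A coding transcript accumulates in the cytoplasm and fills the cell. One without an open reading frame is probably held in the nucleus or degraded faster, leaving weak puncta. Equal delivery thus predicts unequal density, and the gap can survive both a higher null dose and neuron loss from the protein.

A fair measure must depend less on RNA handling. Location qualifies, provided the threshold, set against uninjected tissue, catches lone puncta. Outline the region containing labeled cells on serial sections and compute:

Coverage = outlined area within target ÷ total target area.

Counting positive pixels would bring cell filling back in. To compare genome numbers themselves, assay tissue vector DNA before degeneration.

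The mechanism is inferred and the evidence limited, so apply no correction factor, and inspect your own counterstained cells for the pattern.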